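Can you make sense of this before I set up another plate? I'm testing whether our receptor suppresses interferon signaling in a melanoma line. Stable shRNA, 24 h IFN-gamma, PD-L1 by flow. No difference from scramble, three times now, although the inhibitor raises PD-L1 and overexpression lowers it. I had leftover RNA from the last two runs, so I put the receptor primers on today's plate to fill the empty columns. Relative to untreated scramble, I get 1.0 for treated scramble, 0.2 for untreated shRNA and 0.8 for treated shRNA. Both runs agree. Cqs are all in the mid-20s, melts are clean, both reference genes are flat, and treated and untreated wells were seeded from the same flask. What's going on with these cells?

Your knockdown is largely disappearing during the IFN-gamma treatment, from 80% to 20%, so the flow experiment may be comparing cells with similar amounts of receptor. That would explain why it disagrees with the inhibitor and overexpression. Simple induction of the receptor fits poorly because scramble stays flat.

These are the causes I'd consider, likeliest first:

1. IFN-gamma is turning down the hairpin's promoter. Interferons can repress CMV and other viral promoters, so check your vector map. If that is what drives the hairpin, move it to U6 or EF1-alpha. If it's inducible, first check that the treatment medium contains doxycycline.
2. The hairpin is still made, but silencing is less effective in stimulated cells. This becomes my first choice if you already use U6 or H1. Another hairpin could fail the same way, so switch to CRISPR.
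3. IFN-gamma shifts the receptor to an isoform lacking the target site. Primers spanning that site would still show knockdown, and a hairpin against a shared exon would fix it.

Start with your leftover RNA. Run those primers, measure any GFP or resistance transcript sharing the hairpin's promoter, and assay the mature guide by stem-loop qPCR if you can. A fall in both marker and guide points to the promoter, while steady guide points to the other two. GFP fluorescence is too long-lived to be a reliable check.

On the next plate, collect both lines at 0, 4, 8 and 24 h, with and without IFN-gamma, for receptor RNA and protein, since protein recovery may lag. Add phospho-STAT1 at 30 minutes and IRF1 and CD274 mRNA at 4 h to test your hypothesis while the knockdown probably still holds. Include a lower dose, around 1 ng/mL, in case PD-L1 is saturating.

If receptor protein rebounds, make knockout pools with two independent guides for the 24 h readout. Adding the inhibitor to those will also tell you whether its effect is on target.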